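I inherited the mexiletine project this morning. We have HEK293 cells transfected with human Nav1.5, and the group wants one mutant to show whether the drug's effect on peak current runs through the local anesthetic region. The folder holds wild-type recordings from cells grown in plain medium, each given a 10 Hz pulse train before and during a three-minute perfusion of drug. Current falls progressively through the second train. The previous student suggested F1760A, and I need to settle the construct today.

One drug can rely on different residues for blocking a channel and for raising its current over many hours. If these cells had spent a day in mexiletine and shown extra current after washout, I would start with Y1767A, because that enhancement survives F1760A and could fool me into dismissing the region.

Our cells, though, first meet the drug on the rig, for three minutes, and their current drops pulse by pulse. That is acute, use-dependent block, for which F1760 is the main determinant. The student's suggestion stands, and I will make F1760A.

I will record it alongside wild type, checking that my holding potential leaves each fully available and lowering external sodium enough to keep voltage control. Each cell will get the same train before and during perfusion. For each train I will calculate one minus the last peak divided by the first, then subtract the drug-free value from the value in drug. I will compare constructs with cells grouped by transfection. I expect much weaker block in the mutant, which would support the usual site.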